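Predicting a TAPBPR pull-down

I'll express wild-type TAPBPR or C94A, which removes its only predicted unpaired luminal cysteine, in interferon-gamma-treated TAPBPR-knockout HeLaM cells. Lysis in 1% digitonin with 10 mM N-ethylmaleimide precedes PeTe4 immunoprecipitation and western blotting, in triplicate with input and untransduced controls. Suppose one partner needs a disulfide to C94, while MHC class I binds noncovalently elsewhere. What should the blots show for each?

Cysteine substitution is informative when the residue is dispensable for folding and the antibody still recognises the mutant. If C94A destabilised TAPBPR, partner loss could reflect general damage. However, C94 is predicted to be unpaired, so alanine should break no structural disulfide, and damage severe enough to abolish binding is unlikely. Comparable input levels, PeTe4 recovery and MHC class I binding would provide good evidence of an intact fold within this experiment.

Co-immunoprecipitation also relies on complexes surviving extraction without new ones forming. A free cysteine could form or exchange disulfides after lysis, but 10 mM N-ethylmaleimide rapidly caps thiols while leaving existing disulfides intact. Digitonin is mild enough to retain the noncovalent class I association.

The disulfide-dependent partner should therefore appear with wild-type TAPBPR and fall to background with C94A, despite remaining in both inputs. MHC class I should be recovered with both at broadly similar levels, and neither partner should be enriched from untransduced knockout cells. On reducing gels, each protein will run at its own size. On nonreducing gels, only wild type should give the larger band containing both TAPBPR and the linked partner, while class I heavy chain remains near 44 kDa.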